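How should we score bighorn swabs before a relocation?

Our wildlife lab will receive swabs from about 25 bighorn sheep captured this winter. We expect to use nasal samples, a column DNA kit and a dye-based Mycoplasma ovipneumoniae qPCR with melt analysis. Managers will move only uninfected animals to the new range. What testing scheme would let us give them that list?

A quick list of animals with no amplification could label carriers as safe to move. In domestic sheep, QIAamp DNA Mini extracts can inhibit one SsoFast EvaGreen assay so strongly that undiluted nasal samples miss most infections. Whether this carries over to bighorn and your assay is unsettled, so build in protection and check it.

1. Ask the capture veterinarian for nasopharyngeal swabs. In domestic sheep these are taken about 5 cm deeper than nasal swabs, and they give more positives with generally less inhibition.

2. Give each extract two 20 µl reactions. Load one with 2 µl undiluted and the other with 2 µl diluted 1:10 in PCR-grade water. Amplification with the correct melt peak in either is positive. Dilution relieves inhibition, while the undiluted well preserves scarce target.

3. Assess your system on about ten extracts, including dirty negatives, at both strengths with a no-template control. Spike extra wells of each negative, plus clean buffer, with about 100 target copies.

4. Compare the wells. Uninhibited positives come up about 3.3 cycles later when diluted. A much smaller gap, repeatable positives only after dilution, or a missing or clearly late spike means inhibition. None of these tells you what substance is responsible.

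5. Keep both wells if dilution restores the spike, and use the diluted one for quantities. If it fails to, dilute further, re-extract or change assay. Undiluted DNA alone is appropriate if the gap is about 3.3 cycles, spiked negatives match buffer and dilution rescues nothing.

6. Retest negatives by conventional 16S or nested rpoB PCR on nasopharyngeal extract. In domestic sheep, the affected qPCR can miss about a quarter of infections even with deep swabs and dilution. Sequence products, since a related mycoplasma can give a 16S band.

Put an animal on the relocation list only after that last step also finds no M. ovipneumoniae.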